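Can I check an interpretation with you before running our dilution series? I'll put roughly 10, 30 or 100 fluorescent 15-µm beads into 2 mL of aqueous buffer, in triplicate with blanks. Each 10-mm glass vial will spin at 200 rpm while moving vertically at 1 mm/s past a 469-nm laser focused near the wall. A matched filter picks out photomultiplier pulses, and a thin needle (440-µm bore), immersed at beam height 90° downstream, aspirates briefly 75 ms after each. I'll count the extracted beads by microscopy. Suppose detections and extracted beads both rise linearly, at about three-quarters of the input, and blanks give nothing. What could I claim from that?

The main alternative to consider is that the needle collects beads simply by withdrawing liquid, whatever the timing. Your lowest input tests that well. Ten beads would trigger seven or eight aspirations, and catching three-quarters by chance would mean removing roughly 1.5 mL, or 200 µL each time. A brief pull through that needle should take something on the order of microlitres, and you would notice the vial emptying. Chance recovery would also rise roughly quadratically, because both bead concentration and the number of aspirations increase with input.

The timing fits targeted capture too. At 200 rpm, a revolution takes 300 ms, so a bead moving with the vial travels 90° in 75 ms. Empty blanks argue against spurious triggers, and microscopy confirms that you collected real beads.

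You could therefore claim that the system detects and selectively extracts these beads from buffer, with a linear response and about 75% recovery from roughly 5 to 50 beads per mL. Report the triplicate spread, which will be proportionally widest at ten beads.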